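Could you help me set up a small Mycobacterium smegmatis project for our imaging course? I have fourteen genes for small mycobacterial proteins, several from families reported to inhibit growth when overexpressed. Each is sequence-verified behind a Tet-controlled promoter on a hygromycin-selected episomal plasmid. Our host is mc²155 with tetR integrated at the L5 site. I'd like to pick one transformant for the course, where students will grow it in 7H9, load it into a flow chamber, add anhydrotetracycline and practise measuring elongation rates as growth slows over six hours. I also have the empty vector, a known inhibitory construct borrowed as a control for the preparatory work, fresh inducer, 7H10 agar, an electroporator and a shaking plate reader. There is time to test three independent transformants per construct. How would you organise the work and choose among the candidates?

Six hours is about two doublings for mc²155 in 7H9 at 37°C, so speed of onset matters more than eventual toxicity. Allowing an hour or two for the protein to accumulate, students should have around four hours of slowed growth to measure. A cell adding roughly a micron per hour would gain about two microns in that time at half speed, instead of four, which is easily resolved. A construct that takes overnight to act would look excellent on agar and disappoint in class.

The plate reader should distinguish these cases. A culture starting at an optical density of 0.1 would reach about 0.4 in six hours, against 0.25 if its growth rate halved after two hours. Clumping adds noise, but with the usual Tween and three transformants it is unlikely to hide that gap.

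Leaky expression could select for inactive versions of the most toxic constructs. However, TetR is already present when the plasmid arrives, and trouble should show up as poor uninduced growth or disagreement between transformants. You also need only one success from fourteen, and the borrowed control will distinguish failed induction from inactive candidates. What optical density cannot tell you is whether cells slow down neatly or instead bulge or lyse, which would spoil the length measurements.

Electroporate all fourteen plasmids and both controls, select on 7H10 with hygromycin and no inducer, and grow three transformants of each to early log phase. Testing them with and without anhydrotetracycline takes 96 wells, so use two plates to leave room for blanks. Favour a construct whose transformants all grow like empty vector uninduced and slow clearly within two to three hours of induction. Freeze one transformant and run it once through the actual six-hour chamber exercise, moving to your runner-up only if the cells prove hard to measure.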